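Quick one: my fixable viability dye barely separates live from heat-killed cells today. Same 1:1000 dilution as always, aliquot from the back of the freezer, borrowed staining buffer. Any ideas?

My best bet is the borrowed buffer. If it contains BSA or serum, that protein soaks up the amine-reactive dye and leaves dead cells dim. Tris does the same. Wash twice in plain PBS, stain in freshly diluted dye in PBS for 20 to 30 minutes in the dark, then wash with protein-containing buffer.

If the buffer was already plain PBS, consider these next:

- The aliquot may have hydrolysed through age or moisture. Reconstitute a new vial in anhydrous DMSO and freeze single-use aliquots with desiccant, warming them before opening.
- The heat kill may have been incomplete. Check with trypan blue, and repeat at 65°C for 5 to 10 minutes if needed. Cool the cells before mixing them 1:1 with live ones.
- The cytometer settings may have changed. Compare the channel and voltage with your last good run.

The quickest test is four tubes of the same live/dead mix, with old and fresh dye each in borrowed buffer and PBS. If PBS rescues it, blame the buffer, and if only fresh dye works, bin the aliquot. If your live cells have instead become brighter, check their health and retitrate.

For unfixed samples that must run today, DAPI or 7-AAD added shortly before acquisition will get you through.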